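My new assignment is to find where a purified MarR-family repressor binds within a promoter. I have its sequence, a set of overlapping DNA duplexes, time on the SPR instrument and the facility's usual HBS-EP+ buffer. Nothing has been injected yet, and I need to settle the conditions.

I will start by searching the sequence for cysteines. If there is even one, fresh 1 mM DTT goes into my running buffer and every dilution from the outset. The facility's buffer does nothing to prevent oxidation, which can make every duplex respond strongly, probably because disulfides join dimers into heavier complexes. How often this happens is unknown, and some family members instead let go of DNA when oxidized, so I will compare both states. If I see binding everywhere, I will test pre-reduced protein before reaching for salt, competitor or lower concentrations.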